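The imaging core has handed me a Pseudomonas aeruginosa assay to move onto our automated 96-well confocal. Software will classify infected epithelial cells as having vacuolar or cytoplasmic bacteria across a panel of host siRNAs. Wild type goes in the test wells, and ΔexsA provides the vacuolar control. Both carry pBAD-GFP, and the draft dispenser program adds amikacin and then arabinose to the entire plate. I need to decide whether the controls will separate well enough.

The whole-plate arabinose step worries me most. Inducing this plasmid can dampen type III secretion, so fewer wild-type bacteria spread into the cytoplasm. My vacuolar control would stay put while the wild-type baseline slid toward it. Extra wells would only measure that narrowed window more precisely.

I will request wild type carrying a type III secretion promoter driving GFP in place of pBAD-GFP. ΔexsA cannot turn that on, so it keeps its current plasmid.

At 3 hours, every well gets 90 µL of fresh medium with 200 µg/mL amikacin and propidium iodide. At 3.5 hours, the dispenser adds 10 µL of 10% L-arabinose to ΔexsA wells only. The classifier must discard dye-positive cells and use spatial pattern, since intensities from different promoters are not comparable.

Any hits will concern bacteria expressing the secretion system. The reporter leaves some vacuolar bacteria invisible, so I will follow up with inside/outside antibody staining.

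I cannot predict the size of the bias from evidence on one background and construct. My first plate will compare wild-type spread under both labels.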